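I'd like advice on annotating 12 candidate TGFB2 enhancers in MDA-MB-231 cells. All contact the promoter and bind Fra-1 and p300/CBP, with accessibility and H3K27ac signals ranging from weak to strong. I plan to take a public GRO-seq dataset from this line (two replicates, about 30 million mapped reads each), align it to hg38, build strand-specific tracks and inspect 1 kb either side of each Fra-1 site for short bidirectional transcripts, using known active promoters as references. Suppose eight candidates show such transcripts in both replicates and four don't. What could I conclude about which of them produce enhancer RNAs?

I first want to know how many reads a transcribed enhancer would get. Most GRO-seq reads come from gene bodies. If roughly 1 to 3% of 30 million fall in some 30,000 enhancers, that gives 10 to 30 reads per enhancer, split between two strands. Activity varies by orders of magnitude, so a strong enhancer might give a hundred reads and a weak one only one to three. Scattered background, at perhaps 5% of reads across 3 Gb, contributes about one read per 2 kb window.

To recognise a bidirectional pattern, I would want roughly five reads per strand in each replicate. A weak but active enhancer would nearly always miss that threshold, and pooling replicates only doubles the counts. These candidates extend down to weak accessibility and H3K27ac, so some probably lie in that range. Active promoters, with hundreds of reads or more, would look convincing regardless and cannot establish sensitivity at this level.

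I also wonder whether transcription through a gene could mimic a positive. That would mainly give continuous signal on one strand, so reproducible, short, divergent transcripts centred on the site are unlikely to be explained that way.

I would conclude that the eight produce enhancer RNAs and that the other four are undetected at this depth. They may well be weakly transcribed, especially if they have the weakest chromatin signals, so I would not annotate them as silent. To settle it, I would test all twelve by strand-specific RT-qPCR with no-RT controls, or use much deeper PRO-cap.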